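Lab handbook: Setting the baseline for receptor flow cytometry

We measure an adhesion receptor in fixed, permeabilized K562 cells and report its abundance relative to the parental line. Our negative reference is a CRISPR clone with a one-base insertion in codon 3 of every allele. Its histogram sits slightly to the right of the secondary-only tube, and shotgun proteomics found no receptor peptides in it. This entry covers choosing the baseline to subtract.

The insertion sits just after the start codon, leaving the remaining gene intact. Ribosomes may start downstream, so subtracting this clone could remove real receptor signal from every sample. Shotgun proteomics can miss such low amounts.

1. Run qRT-PCR, because surviving mRNA keeps translation plausible.
2. Map your epitope against the next in-frame ATG, because a shortened receptor may retain it.
3. Delete the whole gene in a separate clone. Confirm transcript loss and check the locus, since deletions can rearrange.
4. Stain parental (W), insertion (M) and deletion (N) cells together. This step decides the matter, because signal above the deletion indicates receptor.
5. Calculate (M − N)/(W − N) from on-scale mean fluorescence to estimate the fraction remaining. Keep the old reference only if M matches N across replicates.
6. Until then, subtract only the secondary-only value and label the remainder possible residual receptor, since its source is unresolved.

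Allow for up to roughly 10% of normal protein. That figure rests on one protein, so measure your own.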